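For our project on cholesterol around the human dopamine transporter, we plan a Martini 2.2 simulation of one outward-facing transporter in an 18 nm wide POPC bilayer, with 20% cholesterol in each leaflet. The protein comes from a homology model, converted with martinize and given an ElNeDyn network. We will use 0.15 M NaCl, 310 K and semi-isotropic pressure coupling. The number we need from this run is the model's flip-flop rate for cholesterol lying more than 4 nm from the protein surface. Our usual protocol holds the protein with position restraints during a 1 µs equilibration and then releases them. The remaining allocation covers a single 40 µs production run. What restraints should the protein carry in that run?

The quantity wanted belongs to the bilayer well away from the transporter, so I first ask how much of that bilayer there is. Taking the protein radius as roughly 3 nm, the excluded disc has a radius of 7 nm and covers about 150 of the 324 square nanometres. The remainder should hold something over a hundred cholesterols. With Martini flip-flop expected on roughly the microsecond scale, 40 µs should supply thousands of crossings.

Now I consider what a restrained run and a released run would do differently to those molecules. A homology model could drift once released, but the ElNeDyn network remains in place and should preserve the outward-facing fold. Errors in loops or side chains could matter for binding sites, yet the packing and thickness changes they cause should mostly decay within a few nanometres.

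A released protein will also diffuse, rotate and tilt a little. Diffusion would corrupt a distance cutoff drawn around the starting position, but measuring from the current protein surface in each frame, with periodic boundaries, takes care of that. Modest tilting should barely register 4 nm away.

Keeping position restraints would make density maps more convenient, but those are not the goal, and the trajectory can be aligned afterwards. It would also tie the protein to external coordinates while the box fluctuates, which can introduce small stresses. I doubt these would shift the distant rate much, but nothing is gained in return.

The more plausible influence on this number is cholesterol's own constrained geometry. Poorly converged constraints at long time steps can leave it cooler than the surrounding POPC, and barrier crossing is sensitive to temperature. That risk is the same however the protein is held.

I would follow the usual protocol, releasing the position restraints after equilibration and keeping only the elastic network for production. Before spending the allocation, I would confirm from the equilibration that cholesterol itself sits near 310 K. I am confident that this restraint choice will have little effect on the rate.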